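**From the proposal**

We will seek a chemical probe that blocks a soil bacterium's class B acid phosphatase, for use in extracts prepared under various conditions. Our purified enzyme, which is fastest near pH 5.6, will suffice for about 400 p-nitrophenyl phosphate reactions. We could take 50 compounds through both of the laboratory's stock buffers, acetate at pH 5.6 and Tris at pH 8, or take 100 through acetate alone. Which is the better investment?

**Reviewer's comment**

The larger survey lets the setting in which the enzyme works best decide the fate of every candidate. Yet the conditions that favour catalysis need not be those that reveal inhibition, and a rejected compound seldom gets another hearing. Here the acetate results could understate what the collection contains, and cost you a probe for your more alkaline extracts.

I would take the 50. Inhibition of a class B enzyme can be several times stronger at pH 8, and in class C a ligand can go from stimulating at pH 5.6 to inhibiting at pH 8. Nobody has established why, or how common this is, so you cannot choose in advance which compounds to retest. Assay each at 100 µM in both buffers, with a linear time course established for each, and quench in NaOH before reading. Express rates against the vehicle control in the matching buffer. The proposal should state that reproducible inhibition at either pH earns a compound its place.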